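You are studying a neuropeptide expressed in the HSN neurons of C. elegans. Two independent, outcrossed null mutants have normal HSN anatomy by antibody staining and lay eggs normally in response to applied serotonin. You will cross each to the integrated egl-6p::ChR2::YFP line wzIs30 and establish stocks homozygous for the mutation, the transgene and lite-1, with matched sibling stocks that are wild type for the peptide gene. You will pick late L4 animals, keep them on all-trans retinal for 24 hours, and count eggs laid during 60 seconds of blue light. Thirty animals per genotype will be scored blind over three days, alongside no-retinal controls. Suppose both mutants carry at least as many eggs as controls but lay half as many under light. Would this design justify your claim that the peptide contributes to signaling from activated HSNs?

A worm can lay fewer eggs simply because it has fewer to lay, but these mutants carry at least as many as controls. Their normal response to serotonin argues against weak vulval muscles. Two independent, outcrossed alleles make a stray mutation unlikely, while lite-1 and the no-retinal controls deal with responses to blue light itself. With blind scoring of thirty animals over three days, I would believe a twofold difference.

My claim, however, concerns activated HSNs, and an egg count does not tell me whether each animal had HSNs that light could drive and that reached their targets. The antibody staining was done on the mutants before the cross. The animals I will score are also homozygous for an integrated array that expresses a membrane protein in those very neurons. Such arrays can vary in expression, and heavy expression or the insertion itself can disturb neuronal development. Matched siblings account for any harm the array does equally to both genotypes. They cannot account for harm that is worse without the peptide, or for silencing in particular stocks.

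What would that do to my result? An animal whose HSN axons miss the vulva, or whose HSNs lack the channel, would retain eggs, respond to applied serotonin and lay little under light. If half the mutants were like that and the rest responded normally, I would get exactly this twofold reduction with no defect in signaling. Agreement between alleles makes chance silencing less likely, but both would share an interaction with the array. I think this explanation is less probable than a real signaling role, yet the YFP tag makes it cheap to examine.

I will keep the design and, after each assay, image that animal's HSNs blind for YFP brightness and axon contact with the vulva. If the deficit persists among animals with comparably bright, normally routed HSNs, I will claim with reasonable confidence that the peptide contributes to their signaling. The egg counts alone would leave me just short of that.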